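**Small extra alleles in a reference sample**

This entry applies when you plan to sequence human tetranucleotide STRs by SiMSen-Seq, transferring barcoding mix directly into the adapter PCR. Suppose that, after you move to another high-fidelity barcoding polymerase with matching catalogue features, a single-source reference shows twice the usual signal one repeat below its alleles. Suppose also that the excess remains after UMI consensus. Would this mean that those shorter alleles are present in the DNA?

**Interpretation.** Shortened copies form when strands slip within a repeat during PCR. Consensus removes many of them, cutting stutter about threefold, but a read that survives it need not represent an original allele.

A doubling across loci points first to the reagent change. Matching fidelity and binding domains do not ensure matching stutter. Barcoding with SuperFi II gives about twice as much as Phusion Hot Start II, each in its own buffer. That gap remains on average after consensus, probably because early errors dominate their UMI families.

**Check.** Barcode 1 ng of the same reference with the old and new systems side by side, using one adapter mix. Score n−1 reads against parent reads before and after consensus, and record the fraction of all reads assigned to STRs. If the excess follows the barcoding system, it is an amplification artefact.

**Action.** Start from the whole Phusion barcoding protocol with a SuperFi II adapter PCR, which should average about 5% raw stutter and 1–2% after consensus. Accept replacements and new lots only when their measured stutter and yield meet your needs.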